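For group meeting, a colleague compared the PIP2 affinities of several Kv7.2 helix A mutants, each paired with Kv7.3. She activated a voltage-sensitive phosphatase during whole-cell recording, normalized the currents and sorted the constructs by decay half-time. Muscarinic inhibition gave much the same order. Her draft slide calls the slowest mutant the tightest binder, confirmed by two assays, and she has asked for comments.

The slide supports reduced sensitivity to depletion, but leaves affinity open. Both assays withdraw PIP2, and both could be fooled by a mutation that slows its arrival and departure. Her top binder might belong at the bottom.

She should first reopen the raw files and compare basal current densities. A channel that is better at using resting PIP2 should, other things being equal, carry at least as much current as wild type.

The deciding experiment is to supply more lipid through PIP5K coexpression. With channel DNA and subunit composition matched, she should record at +40 mV and divide mean density in kinase cells by mean density in controls. The greater the gain, the lower the apparent affinity, with ties wherever bootstrapping cannot separate constructs. A deficit that vanishes with PIP5K, alongside normal surface expression, indicates increased PIP2 need despite slow decay. Incompletely rescued mutants should be listed apart. Decay and recovery deserve their own kinetics panel.

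Her order may survive, since reversal is supported by very few substitutions. Concentration-response measurements with diC8-PIP2 in excised patches would test it.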